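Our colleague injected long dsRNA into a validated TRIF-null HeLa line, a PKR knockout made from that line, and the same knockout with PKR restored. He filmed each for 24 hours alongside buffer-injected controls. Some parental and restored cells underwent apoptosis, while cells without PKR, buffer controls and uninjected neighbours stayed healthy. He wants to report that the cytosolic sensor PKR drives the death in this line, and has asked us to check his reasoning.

His reading is sound. Crediting a cytosolic sensor alone becomes risky when injected cells can also signal from endosomes through TLR3 and TRIF. In ordinary HeLa cells, PKR halts translation, the caspase 8 inhibitor cFLIP decays, and an otherwise tolerated endosomal signal turns deadly. Quiet neighbours cannot exclude that partnership, so such cells call for testing the two pathways jointly.

Here, however, every line descends from a TRIF-null parent. TLR3 depends on that adaptor, so even RNA that reached an endosome could not engage this route to death. Acidification blockers and combined stimulation would be testing a contribution that has already been removed.

He should proceed with the usual knockout and rescue analysis. For each line, he should divide the number of apoptotic injected cells by the total injected, plot that fraction over time, and compare it with the buffer control across independent sessions. Death that disappears with PKR deletion and returns with PKR restoration supports his claim. He can report it as planned, giving the line's full genotype.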